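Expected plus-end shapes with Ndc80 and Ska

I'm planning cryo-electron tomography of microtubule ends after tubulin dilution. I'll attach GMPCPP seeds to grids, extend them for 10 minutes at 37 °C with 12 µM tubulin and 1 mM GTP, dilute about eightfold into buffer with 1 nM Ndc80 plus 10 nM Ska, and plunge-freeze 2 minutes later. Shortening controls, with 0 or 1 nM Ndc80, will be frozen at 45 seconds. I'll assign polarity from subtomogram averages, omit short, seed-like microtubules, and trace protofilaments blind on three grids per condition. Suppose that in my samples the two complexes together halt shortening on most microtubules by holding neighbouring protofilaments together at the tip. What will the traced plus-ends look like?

Let's put the clocks side by side, using rough rates. Growth at around 1 µm per minute gives us extensions of several to ten micrometres. Eightfold dilution leaves 1.5 µM tubulin, too little to sustain them, and unprotected ends shorten at perhaps 10–30 µm per minute after a brief delay.

Could we then be tracing only seeds at two minutes? Unprotected microtubules would indeed be back at their seeds, but we are assuming that most are halted, and we exclude short, seed-like ones. Seeds would have to pass as long extensions in large numbers to mislead us, which is unlikely. The timing is tighter for the 45-second controls, where we may lose many extensions and need to search more of the grid. The long survivors should still provide shortening ends.

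Could 1 nM Ndc80 run out? Even a few microlitres contain roughly two billion molecules. A hundred thousand tips binding a hundred each would take only ten million. Lattice binding takes more, but is weak at this concentration, and the assumed arrest means that enough reaches the tips.

We should therefore see long microtubules whose plus-end protofilaments run alongside their neighbours in bundles or small sheets, with larger clusters and fewer isolated curls than in the controls. They can still bend outwards together, so we need not expect blunt, closed tubes. The controls with 0 or 1 nM Ndc80 should show more separate, splayed curls. The clearest difference should be in lateral clustering, with some overlap between individual ends.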